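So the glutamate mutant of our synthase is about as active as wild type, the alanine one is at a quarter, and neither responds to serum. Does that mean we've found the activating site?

Possibly, provided wild type responded to serum in the same experiment and the mutants are expressed comparably. Losing the response with both substitutions is what you'd expect of a regulatory site, but mutants alone don't show that it gets phosphorylated.

Which wild type you compared against matters. If glutamate matches stimulated wild type and alanine matches starved, you have the classic pattern. If glutamate only matches starved wild type, it isn't mimicking activation, and alanine may be impairing the enzyme or removing basal phosphorylation. In that case, add a glutamine mutant, which is polar but uncharged and sometimes preserves activity that alanine loses. Normal resting activity without a serum response would support your site, whereas low activity leaves both explanations open.

I'd finish with three checks:

1. Assay all constructs together after overnight starvation, with and without 10% serum for 15 to 30 minutes. Subtract empty vector background, normalize to synthase protein by blot and repeat three times.

2. Show that serum increases phosphorylation at that residue by mass spec or a site-specific antibody. A Phos-tag gel is a cheaper alternative, with alanine as the negative control.

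3. Treat purified, stimulated wild type and the mutants with lambda phosphatase, washing out inhibitors first. Wild type should fall toward the alanine level while the mutants hold steady. If it stays well above alanine despite complete dephosphorylation, suspect a structural effect of the mutation.

If those agree, you can say phosphorylation there activates the enzyme. Until then, say that mutating the residue prevents activation by serum.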